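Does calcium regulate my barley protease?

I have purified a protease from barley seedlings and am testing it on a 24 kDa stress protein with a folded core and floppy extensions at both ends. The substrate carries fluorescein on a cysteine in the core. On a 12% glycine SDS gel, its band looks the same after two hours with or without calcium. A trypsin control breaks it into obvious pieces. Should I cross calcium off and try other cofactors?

Best answer: Keep calcium on the list for now. If it promotes removal of a couple of kilodaltons from an extension, the core will keep its fluorescein and may barely shift. The released piece is unlabeled, and trypsin tells you only that you can see extensive digestion. Human SPRTN can escape notice this way when short blunt DNA prompts it to nip histone H1. Whether your enzyme does likewise is unknown, but you can check.

1. Replace the core cysteine and make two versions, each with one dye on a cysteine at a different terminus.
2. Purify away leftover dye, which could mask a small peptide.
3. Follow both versions over time with calcium, without calcium, and without protease.
4. Switch to Tris-Tricine, leave the front on the gel, and scan the full lanes before any staining.

Count calcium as an activator if any fluorescent product outgrows the controls, including one at the very bottom. The parent band should dim in step. Comparing the two versions reveals which end is preferred, and a catalytically dead enzyme, if you can make one, helps exclude a contaminating protease.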